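A brain imager would naturally assume that a higher ALPS index, an MRI measure, means more water movement alongside blood vessels. Yet nerve fibres crossing in the same direction feed the same signal, so regions with more crossings score higher.

Ecologists may likewise read evenly split land cover scores as mixed habitat. Disagreement among source maps also splits them, so species in badly mapped places can seem to prefer edges. In both fields, something incidental imitates the property being sought.

**Exercise**

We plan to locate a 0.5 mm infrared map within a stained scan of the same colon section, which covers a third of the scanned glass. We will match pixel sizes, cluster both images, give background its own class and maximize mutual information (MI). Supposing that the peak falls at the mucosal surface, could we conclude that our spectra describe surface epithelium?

**Solution**

Candidates are being ranked on one score although they differ in more than correctness. Whenever that other difference earns points, a wrong candidate can win. Here glass is the counterpart of crossing fibres or disputed maps. MI rewards any consistent pairing, including a tissue cluster lying on glass. Pure glass scores zero, but a window straddling the surface can beat the true position, so we might attribute deeper tissue's spectra to epithelium.

The conclusion is unsafe, because plain MI drifts toward background even when background has its own class. Label it 0 in both images, using raw integrated absorbance and near-white stain pixels, then maximize restricted mutual information:

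RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here m and b are the pixel fractions that are background in exactly one image and in both. Drop the last term when b = 0. Start at α = 0.25, which gently penalizes tissue on glass while leaving tissue pairings free. Accept the location only if internal structures align, m is small and the peak survives changes in α and cluster counts.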